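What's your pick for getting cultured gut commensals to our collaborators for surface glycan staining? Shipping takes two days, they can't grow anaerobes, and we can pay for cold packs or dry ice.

I'd fix them in formaldehyde and ship on cold packs. Your collaborators don't need live cells, and fixation prevents the growth and most of the lysis that could alter the surface in transit. It mainly reacts with proteins, so most glycans remain recognisable to lectins and antibodies.

- Harvest 1 to 5 mL at a consistent growth phase in the same medium each time, since both affect glycan expression.
- Pellet at about 4,000 g for 5 to 10 minutes and wash once gently in PBS. If capsule is the target, skip this wash, which may strip loosely attached material. Capsulated strains form loose pellets, so pipette off the supernatant.
- Resuspend fully, then fix in 2% methanol-free formaldehyde in PBS for 30 minutes at room temperature.
- Wash twice and resuspend in PBS at about OD 1. Leave out serum and milk, whose glycoproteins bind lectins.
- Send screw-cap tubes in leakproof secondary packaging and an insulated box, padded away from the packs so they can't freeze. Ship on Monday or Tuesday, and have them stain within about a week.

Dry ice is better if they need unfixed cells, the target proves sensitive to fixation, or staining will be weeks away. Freeze single-use aliquots in PBS with 15 to 20% glycerol at −80°C, and pack enough dry ice for four days. They should thaw, wash and stain promptly, expecting some damaged cells. I'd avoid chilled live cultures, since oxygen-sensitive species may deteriorate unevenly.

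Before the main shipment, compare fresh cells with fixed cells refrigerated for three days, using one or two of their probes. Fixation can expose internal targets, notably peptidoglycan for WGA. It may also cross-link a loose capsule in place if the polymer has free amino groups, so keep fixation if capsule staining is stronger and steadier while a capsule-negative control stays negative. If you can't test this, send both fixed and frozen aliquots in separate boxes. Confirm that fixation kills your strains before declaring them inactivated, especially spore formers.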